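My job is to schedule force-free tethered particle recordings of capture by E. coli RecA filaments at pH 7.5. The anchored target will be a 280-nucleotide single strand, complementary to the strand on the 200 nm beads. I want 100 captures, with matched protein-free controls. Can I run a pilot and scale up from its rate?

A short, immobilised partner makes me wonder whether there will be any rate to scale. When such a partner is fully paired, an incoming strand seldom gets in, probably because invasion is difficult to start. That is why blunt duplexes give almost no RecA exchange in this assay at pH 7.5, and need complementary tails of 35–40 nucleotides.

But that obstacle requires a resident strand to displace, and my target has none. I am measuring annealing, so there is no duplex end to redesign. I'll run the pilot as planned, divide 100 by the mean captures per field, and book that many fields, with as many again for the controls.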